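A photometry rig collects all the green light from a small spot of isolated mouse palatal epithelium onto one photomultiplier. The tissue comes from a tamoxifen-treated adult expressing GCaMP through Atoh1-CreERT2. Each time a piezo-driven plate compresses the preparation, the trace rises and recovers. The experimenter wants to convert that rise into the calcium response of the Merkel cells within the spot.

The detector sums light from every labeled cell. After background subtraction, let w be the share of baseline fluorescence from Merkel cells, m their fractional change, and n that of other labeled cells. Then:

ΔF/F0 = wm + (1 − w)n.

Reading the trace as m is safe only when w approaches one. In adult oral epithelium, however, Atoh1-CreERT2 can label mostly other cells, which also respond to compression. If w is 0.1 and n is 2m, Merkel cells supply about a twentieth of the rise. Even m = 0 leaves a real signal whenever n is positive.

One trace cannot separate these terms, so the experiment must do so. Stain for GFP and the Merkel marker keratin 8, and divide double-positive area by GFP-positive area as a rough guide to w. Evidence on this driver is sparse, so your own ratio matters. Raise w by preferring VGLUT3-Cre, validated likewise. Finally, use a camera to measure single 9–12 µm cell bodies. Until then, attribute the trace only to labeled epithelium.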